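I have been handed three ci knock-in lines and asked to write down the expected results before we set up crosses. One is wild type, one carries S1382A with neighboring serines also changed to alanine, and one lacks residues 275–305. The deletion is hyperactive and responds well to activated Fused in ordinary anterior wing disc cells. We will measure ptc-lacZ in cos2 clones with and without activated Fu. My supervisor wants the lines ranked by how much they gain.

I should start with what each protein has lost. Checking all reported Fu sites, including S218, S286/T294, S1230 and S1382, I find that the alanine line lacks the last cluster and the deletion lacks S286/T294. It is tempting to rank the deletion first because it is hyperactive and keeps the other sites. But a deletion can relieve inhibition while removing activating sites, and its good response was seen with Cos2 present. Cos2 probably helps Fu use an incomplete set.

So I predict that only wild type will gain without Cos2, roughly doubling. Both variants should fall, perhaps by one-third to two-thirds, or at best stay level. I cannot give an established mechanism for the fall.

To test this, I will do the following.

1. I will make each knock-in the only Ci source, with dose-matched wild type in every background.
2. I will measure Fu-independent activity in cos2 clones and in discs lacking Fu kinase activity. The deletion may start near the ceiling, although a ceiling alone could not explain a drop.
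3. I will make smo and smo cos2 clones, each with and without activated Fu. Activity is clone intensity divided by wild-type border intensity from the same experiment. The Fu effect is activity with Fu minus activity without it, tested two-sided.
4. I will compare borders with and without Fu kinase activity before calling either variant unresponsive, because the clone prediction does not carry over to the border.
5. I will check that wild type rises without Cos2, which shows that the kinase works there. I will also stain full-length Ci for abundance and score anterior Engrailed, since ptc-lacZ can saturate and Engrailed can repress ci.

The support for this prediction is narrow, resting on membrane-tethered Fu and baselines that retained smo, so my matched genotypes matter. Before blaming S286/T294 specifically, I need point mutants, because the deletion removes much else.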